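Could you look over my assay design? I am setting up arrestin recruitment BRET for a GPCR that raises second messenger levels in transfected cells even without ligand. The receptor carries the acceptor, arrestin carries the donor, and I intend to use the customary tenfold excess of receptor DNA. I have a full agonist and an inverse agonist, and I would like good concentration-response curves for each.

Signalling without ligand is the detail that matters, because it suggests constitutive activity. At high expression, such a receptor may engage arrestin at rest and make a full agonist look weak or inactive. The arrestin evidence rests on tagged P2Y1 in one cell line, so test your own receptor as follows.

Fix arrestin DNA at a low amount that gives dependable light output. Vary receptor DNA from ten times that amount down to one hundredth of it, holding total DNA constant with empty vector. Include a donor-only sample.

For each level, measure acceptor emission over donor emission with vehicle, saturating agonist and inverse agonist. Vehicle minus donor-only gives the net baseline, and ligand minus vehicle gives the response. Confirm that donor output is similar throughout.

A raised baseline with little upward response and a clear downward one means there is too much receptor for agonist work. You may therefore need two transfections. Use the level with the greatest consistent increase, probably near the bottom, for agonist curves, and a high level for inverse agonist curves.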